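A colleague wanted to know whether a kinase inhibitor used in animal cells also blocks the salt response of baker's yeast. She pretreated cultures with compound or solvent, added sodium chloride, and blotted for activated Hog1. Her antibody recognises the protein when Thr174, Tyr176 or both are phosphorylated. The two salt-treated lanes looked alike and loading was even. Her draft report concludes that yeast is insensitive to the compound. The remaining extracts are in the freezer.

The conclusion goes further than the blot allows. Partial inhibition could leave less Hog1 with two phosphates and more with one. This antibody would collect both into a band of much the same strength, although full activity needs both phosphates. Whether that happened here is unknown, and the stored extracts can settle it.

She should digest 100–200 µg of each, using an enzyme that leaves the two residues together within an intact epitope. After adding equal amounts of heavy synthetic versions of each phosphopeptide to every digest, she should desalt and pull the peptides down with her blotting antibody on magnetic beads. On MALDI, the single and double forms will lie 79.97 Da apart, each with its own heavy partner.

For each form, the answer is the native/heavy ratio with compound divided by that with solvent. She should then divide by the fold change of a separately captured, unmodified Hog1 peptide. A loss of the double form that exceeds the scatter among replicates would overturn her claim of insensitivity.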